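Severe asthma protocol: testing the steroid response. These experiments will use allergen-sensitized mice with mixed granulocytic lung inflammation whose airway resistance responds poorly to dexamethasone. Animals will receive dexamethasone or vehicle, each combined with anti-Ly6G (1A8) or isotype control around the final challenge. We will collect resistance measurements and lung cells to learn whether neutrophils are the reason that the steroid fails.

It is usual to verify neutrophil loss and credit any restored steroid response to it. That overlooks eosinophils, which 1A8 lowers in some inflamed lungs and which need checking in this model.

1. Count CD11b-positive, Siglec-F-positive, CD11c-low cells with high side scatter, confirming them on cytospins. Leave Ly6G out, because excluding positive cells can discard eosinophils.

2. Compare absolute counts after 1A8 and isotype within each steroid condition, since dexamethasone can itself alter them. If eosinophils are preserved, interpret the experiment normally.

3. If they fall, test their loss separately with anti-CCR3 (6S2-19-4) and a rat IgG2b control. Give 100 µg intraperitoneally in 200 µL PBS one day before challenge and two days after.

4. Calculate percent loss as 100 × (1 − treated count / isotype count). A fair comparison requires anti-CCR3 to spare neutrophils and remove eosinophils at least as well as 1A8.

5. If both antibodies restore the steroid response, eosinophil loss could be responsible, so first try 1A8 against isotype in eosinophil-deficient mice. If only 1A8 restores it, conclude that the evidence supports a neutrophil contribution.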